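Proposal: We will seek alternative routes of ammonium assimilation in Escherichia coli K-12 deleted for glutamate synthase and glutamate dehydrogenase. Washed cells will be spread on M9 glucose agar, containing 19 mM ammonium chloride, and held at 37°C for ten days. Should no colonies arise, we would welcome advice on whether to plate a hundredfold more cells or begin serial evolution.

Review: Both fallbacks inherit a recipe suited to a proficient system, and a more demanding replacement can register nothing under such conditions. The yeast membrane-linking complex CORVET, for example, looks inactive on vesicles formulated for its relative HOPS, and needs five to ten times more of one lipid.

Here a borrowed enzyme might make too little glutamate at M9's ammonium level, so useful mutants could be plated and never seen. This is only a suspicion for E. coli, but Bacillus subtilis lacking glutamate synthase yields suppressors readily at 268 mM ammonium when 50 mM fails.

Please raise the substrate before blaming mutation rarity. Run a series from 19 mM through 100 and 200 mM to the highest level the wild type tolerates, with osmotically matched controls. Report any negative as specific to those concentrations.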